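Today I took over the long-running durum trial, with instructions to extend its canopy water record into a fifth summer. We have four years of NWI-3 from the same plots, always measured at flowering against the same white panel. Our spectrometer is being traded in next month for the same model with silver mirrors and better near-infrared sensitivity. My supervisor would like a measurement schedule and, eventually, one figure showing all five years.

The trade-in date matters most. I need to keep the old unit until both have been in the field together. Otherwise, any step in year five could be weather or optics, and the index could not tell me which. Changing mirrors or gratings may shift readings at 970 nm even with our usual panel. How far, and which way, is not well established.

So the schedule gets two overlap days, with both configurations written down. On the first, we'll trigger the instruments together over identical patches of watered and droughted durum, keeping height, footprint, panel and smoothing alike. I'll calculate old NWI-3 minus new for each patch and see whether it varies with their average. If it doesn't, adding the mean difference puts new readings on the historical scale. If it does, I'll use a Deming slope and intercept.

The second day tests that conversion on other plots, where the remaining differences should average about zero. My figure will mark the changeover, and year five's error bar will include the conversion's uncertainty.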